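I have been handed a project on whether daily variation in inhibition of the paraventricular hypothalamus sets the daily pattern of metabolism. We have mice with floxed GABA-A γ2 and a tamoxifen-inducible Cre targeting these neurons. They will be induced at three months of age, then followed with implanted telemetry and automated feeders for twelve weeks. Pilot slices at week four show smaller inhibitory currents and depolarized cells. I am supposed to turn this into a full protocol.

Those slices only tell me about living cells at week four. Adult γ2 deletion can look clean then and kill the neurons by weeks eight to twelve, and using tamoxifen does not remove that risk. My telemetry could end up describing a lesion.

First I will write down what cell loss predicts. Lesions here cause obesity and flat rhythms, so neither result would prove my hypothesis.

The most important addition is histology through the endpoint. I will reserve mice for weeks four, eight and twelve, stain for cleaved caspase-3, and count NeuN-positive cells independently of any reporter. Tamoxifen-treated Cre mice with wild-type γ2 will reveal toxicity from the induction itself. Telemetry must start at baseline so I can see whether physiology changes before degeneration does.

Deletion also removes the gene's function along with its rhythm. To test the rhythm alone, I will cross in a Rosa26 lox-stop-lox γ2 allele, so that Cre swaps the native gene for a constantly expressed copy. I must induce in adults, because developmental compensation can hide both the damage and the phenotype.

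The swap needs three checks. Protein should be near normal and constant across four times of day, inhibitory currents should persist without a day–night difference, and cells should survive to the end.

To separate responsiveness from mean activity, I will clamp activity low with Kir2.1 and high with NaChBac in separate groups, checking survival in each. I will compare c-Fos after fasting and after two hours of refeeding. If both clamps abolish that response and give the same phenotype, lost responsiveness is the likelier explanation.

Chronic excitation does not always kill, and the evidence for degeneration is largely qualitative, so I need my own time course. Wherever neurons die, I cannot credit the phenotype specifically to altered signaling.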